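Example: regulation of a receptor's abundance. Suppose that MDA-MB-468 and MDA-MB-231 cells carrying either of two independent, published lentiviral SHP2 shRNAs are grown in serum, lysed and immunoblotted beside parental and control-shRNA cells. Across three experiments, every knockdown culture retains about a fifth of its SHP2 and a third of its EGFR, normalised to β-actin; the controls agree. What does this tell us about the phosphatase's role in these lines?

The fall in EGFR was produced with hairpins, which can silence unintended transcripts and can stress cells simply by being expressed. Could the receptor have been lost for one of those reasons, with the loss of SHP2 merely coinciding?

Off-target silencing depends on sequence, particularly the short seed region of the guide strand. Two independent hairpins should therefore have largely different sets of unintended targets. To explain these blots, each would have to hit EGFR or one of its regulators by accident, lower the receptor by about the same amount, and do so in both cell lines. That is an unlikely coincidence, whereas their shared intended target is plainly depleted. General effects of lentiviral infection and hairpin expression are also a poor explanation, because the control-shRNA cells experience both and have as much EGFR as the parental cells. Side effects of the method give us no good reason to change the interpretation.

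The effect itself is substantial. Removing roughly 80% of SHP2 lowers EGFR by about two thirds, which is well beyond ordinary loading variation and recurs across three experiments. It appears both in MDA-MB-468, which has an amplified EGFR gene and very abundant receptor, and in MDA-MB-231, which expresses considerably less, so it is not peculiar to the amplified line.

We can conclude that SHP2 is needed to maintain normal EGFR protein levels in both lines during growth in serum. In addition to its familiar job of relaying signals from the receptor to RAS and ERK, it supports, directly or indirectly, the amount of receptor available to signal. The blots measure steady-state abundance, so the natural next question is whether SHP2 promotes the receptor's production or slows its destruction, which EGFR mRNA measurements and a protein half-life experiment would address.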